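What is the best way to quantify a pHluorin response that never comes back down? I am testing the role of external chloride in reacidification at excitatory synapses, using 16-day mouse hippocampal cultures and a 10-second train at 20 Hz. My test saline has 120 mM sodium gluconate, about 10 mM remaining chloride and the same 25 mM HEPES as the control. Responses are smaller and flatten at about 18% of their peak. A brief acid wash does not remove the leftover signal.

The detail that matters is the combination of gluconate and 25 mM HEPES, both of which get sealed into retrieved vesicles. Normally, that much HEPES hardly affects the endpoint. In low chloride, the pump seems to stop after a limited delivery of protons, and buffering then decides how far the pH falls. Using the same HEPES in the control misses this. Your acid wash places the signal inside the cell but leaves its cause open.

1. Most importantly, make chloride, gluconate and methanesulfonate salines with 5 mM HEPES and again with 25 mM. Methanesulfonate does not buffer in this range. Skip iodide, which passes through many chloride conductances.
2. Change the bath just before imaging to limit cytosolic changes. Mark GABAergic boutons with a luminal VGAT antibody and treat them separately, as they may behave differently.
3. Since amplitudes differ, set baseline to zero and the end of the train to one. Fit an exponential whose plateau, P, is free.
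4. To isolate acidification from endocytosis, rapidly apply MES saline at pH 5.25 when the train ends. Acquire at about 5 Hz and fit the decay of the protected signal. Quench an unstimulated field to obtain background and exchange speed. The control time constant should be near 5 seconds at room temperature.
5. Convert any internal plateau using f(pH) = 1/(1 + 10^(1.35 × (7.09 − pH))) and q = f(5.6) + P × [f(7.3) − f(5.6)]. Then pH = 7.09 − log10(1/q − 1)/1.35. Your 18% gives roughly 6.5 for that particular saline.

You will probably see complete recovery with low HEPES or methanesulfonate, yet slow acidification with either substitute. If so, report that chloride accelerates acidification and that the plateau depends on buffering. If the plateau survives every substitution, look into retrieval, free calcium and an actual need for chloride. The supporting evidence is slim and the mechanism unproven, so base your wording on your own six conditions.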